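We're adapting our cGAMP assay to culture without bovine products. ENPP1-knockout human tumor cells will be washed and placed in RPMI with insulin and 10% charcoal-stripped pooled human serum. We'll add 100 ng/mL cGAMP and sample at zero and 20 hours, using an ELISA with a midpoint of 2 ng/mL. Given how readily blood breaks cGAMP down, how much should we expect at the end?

Degradation by the cells would normally be the first concern, but the knockout removes their ENPP1.

The weak link is the step from a native fluid to a manufactured derivative of it. A depletion process is judged by whether its target has gone and the bulk of the material remains. Neither test shows whether a given enzyme still works, so forecasts borrowed from the starting material can be far out.

You are borrowing from blood to predict the behavior of stripped serum. If the activity hasn't survived manufacture, your forecast will be much too low, and samples diluted for a trace of cGAMP could overshoot the curve.

There is a specific reason to suspect this. Charcoal-stripped fetal bovine serum can lack the cGAMP-hydrolyzing activity of ordinary FBS, so that most of a dose lasts overnight unless cells supply active ENPP1. However, that finding concerns one commercial product and its cause is unknown. For your human serum, high recovery is a real possibility, but I can't promise it.

Settle it with a cell-free pilot. Add 100 ng/mL cGAMP to your complete medium, alongside medium made with unstripped human serum, and sample at zero and 20 hours. Read the starting samples at 1:50, and the final ones at both 1:50 and 1:5. If your stripped lot retains nearly everything, expect about the input concentration over the knockout cells too, and use 1:50. If it doesn't, try another lot or product, repeating the pilot before you commit any cells.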